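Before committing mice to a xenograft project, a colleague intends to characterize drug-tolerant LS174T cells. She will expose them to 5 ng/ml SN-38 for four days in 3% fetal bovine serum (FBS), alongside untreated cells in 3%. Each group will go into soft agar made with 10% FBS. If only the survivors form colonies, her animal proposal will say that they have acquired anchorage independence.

She can expect that pattern, but it would not justify the sentence. On this schedule some SN-38 survivors form colonies, while matched untreated cells form few or none. However, untreated LS174T cells taken from 10% FBS already grow in agar. Anecdotally, about five days in 3% leaves them growing poorly there, and rich agar does not make up for it. SN-38 may just be maintaining or bringing back something the parental cells possess.

She should retain her 3% control, which measures the drug's effect under her conditions, and add untreated cells kept in 10% FBS. Every group should be collected the same way and seeded at 5,000 viable cells per well of a 96-well plate. The new control should reliably yield colonies in 10 to 20 days.

Similar counts from the two controls would clear her original design. A shortfall at 3% calls for a run with both controls and an added SN-38 group in 10% FBS. Unless that group outgrows its untreated partner, the claim of a gain should stay out of the proposal.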